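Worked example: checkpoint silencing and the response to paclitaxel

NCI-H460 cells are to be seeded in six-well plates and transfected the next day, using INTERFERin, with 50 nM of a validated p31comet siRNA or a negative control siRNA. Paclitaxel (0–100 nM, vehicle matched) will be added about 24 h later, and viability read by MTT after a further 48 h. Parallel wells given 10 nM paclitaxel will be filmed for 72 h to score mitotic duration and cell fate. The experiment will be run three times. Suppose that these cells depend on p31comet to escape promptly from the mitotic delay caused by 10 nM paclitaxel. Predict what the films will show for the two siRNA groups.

Let's start with what p31comet does. Together with TRIP13, it inactivates Mad2 and helps dismantle the mitotic checkpoint complex, freeing APC/C to destroy cyclin B. At 10 nM, paclitaxel disturbs the spindle enough to delay mitosis, but cells can usually get out. If we remove p31comet, the same checkpoint signal holds them longer, giving apoptotic signals more time to accumulate.

We should ask whether 24 hours is long enough for the protein to fall. A validated siRNA at 50 nM usually removes much of its message within a day, although protein can lag. But a cell needs p31comet when it tries to leave mitosis, and this asynchronous population reaches that point over roughly the following day. Our films span about 24 to 96 hours after transfection, covering the usual period of strongest knockdown. To mask the effect, the protein would have to persist through most of those mitoses despite turnover and dilution by growth. More likely, we will just see milder delays in the earliest cells and in poorly transfected ones.

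So we predict that control cells will round up, pause relatively briefly and mostly exit, often through abnormal or multipolar divisions, with some daughters later arresting or dying. The p31comet-depleted cells should stay rounded substantially longer, plausibly for several additional hours, and fewer will complete division. We also expect their fates to shift towards death in mitosis, with some slipping out late and dying afterwards. Longer mitosis is the firmest prediction, while the size of the shift towards death depends on how quickly apoptosis overtakes cyclin B loss.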